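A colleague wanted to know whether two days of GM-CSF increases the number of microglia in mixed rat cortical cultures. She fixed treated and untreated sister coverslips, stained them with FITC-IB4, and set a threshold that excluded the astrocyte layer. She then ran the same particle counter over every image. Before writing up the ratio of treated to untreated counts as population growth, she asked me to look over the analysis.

These counts come from cells bright enough to clear the astrocyte background, and with IB4 those may be only the round, activated microglia. Untreated wells, being richest in ramified cells, probably lose the most, so rounding alone could pass for growth. I advised staining sister coverslips for Iba1 or CD11b, counting every nucleus in a labeled cell body, and keeping IB4 for the round subset. Because the evidence for this loss is qualitative, she should also check what share of antibody-positive cells the lectin finds on double-stained, untreated coverslips.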